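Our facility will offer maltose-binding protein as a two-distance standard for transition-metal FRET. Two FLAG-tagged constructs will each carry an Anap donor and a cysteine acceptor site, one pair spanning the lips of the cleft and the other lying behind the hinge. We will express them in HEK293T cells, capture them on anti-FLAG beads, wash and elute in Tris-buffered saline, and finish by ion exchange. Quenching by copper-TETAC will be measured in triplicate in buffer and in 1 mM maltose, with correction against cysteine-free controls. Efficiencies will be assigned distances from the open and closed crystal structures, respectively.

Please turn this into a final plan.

The weak point is the assumption that protein in plain buffer is open. MBP made in HEK293T cells can meet glycogen fragments and other maltooligosaccharides in the cell or lysate, and it binds these tightly. Any sugar that travels with it would leave part of the supposedly empty sample closed. Washing and ion exchange should remove much of it, but MBP concentrated on beads or resin can recapture ligand as it dissociates. I cannot say how much would survive, only that nothing in the plan would measure it.

The resulting error would look respectable. Maltose should bring the lip pair closer and move the hinge-side pair apart, and partial occupancy would shrink both changes while preserving their directions. Triplicates would agree, cysteine-free controls would not reveal it, and assigning crystal distances would build the error into every client's calibration.

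Other concerns seem smaller. Free Anap should wash away, and products truncated at the amber codon should escape capture provided that FLAG is C-terminal. Cysteine-free controls account for quenching by free copper-TETAC or incidental binding, including at the tag. For wild-type binding affinity, 1 mM maltose is amply saturating. Oxidized cysteines would leave some protein without an acceptor, lowering efficiency in both states, so that needs a separate check before absolute values are certified.

Keep the constructs, purification and measurements, but qualify the first batch before assigning distances. Unfold an aliquot of each construct in guanidine, dialyze it thoroughly while unfolded, refold it and compare it with untreated protein. Matching results in both conditions would support the original purification. A larger maltose response with an unchanged maltose endpoint would indicate carried-over sugar, and stripping should then become part of production. Also confirm near-complete TETAC modification by intact mass, and release the standard once both checks are satisfactory.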